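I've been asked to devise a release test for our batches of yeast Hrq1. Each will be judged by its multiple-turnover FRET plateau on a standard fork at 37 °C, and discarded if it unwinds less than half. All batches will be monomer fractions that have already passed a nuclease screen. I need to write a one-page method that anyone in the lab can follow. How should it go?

The obvious fear is a contaminating nuclease faking the signal, but the earlier screen takes care of that. What strikes me more is that I'll be applying an absolute cutoff to a yield, without having said how the reaction begins. A yield can reflect how a protein spent its last few minutes as well as how good the protein is. If so, a test of quality becomes partly a test of handling.

Left to themselves, people here will equilibrate the enzyme with fork and start with ATP. Hrq1 can level off at some 30% under that treatment, yet reach some 70% on the same fork if it gets ATP first and DNA last. Our pass mark lies right between those figures. We could throw away a sound batch as mostly dead, or pass and fail the same batch depending on who tested it. I can't explain the effect, and I can't count on the sizing column to remove it, because monomers show it too.

Before writing the page, I'll split a trusted batch and compare the two orders on our fork. Half will spend five minutes at 37 °C with ATP and magnesium, and half will spend five minutes with DNA. Both reactions will finish at 100 nM enzyme, 2 nM fork, 2 mM ATP and 10 mM magnesium. I'll write the better order and its timing into the method, and review the cutoff against that yield. No batch will be condemned for a low plateau until it has been tried both ways.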